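At a glance, I would have said that worms lacking the RNA regulators GLD-1 and GLS-1 never start meiosis, since their germ cells don't stain for the marker HIM-3. I would have been wrong. Nuclear shape and other stains show that they do start, and nobody knows why the marker is missing.

The fly example is similar. With TOR growth signalling turned up, two products of the regulator Yorkie decline, although more direct reporters detect no loss of its activity. A response favouring cell death may be responsible. I can't claim a shared mechanism, but in both cases the genotype separates a sign from what it normally signifies.

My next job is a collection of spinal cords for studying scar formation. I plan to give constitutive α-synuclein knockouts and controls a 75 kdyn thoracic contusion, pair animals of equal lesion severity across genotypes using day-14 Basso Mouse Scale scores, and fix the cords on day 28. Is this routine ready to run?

I am assuming that one sign means the same thing in two genotypes, which fails if the mutation affects the making of that sign. Stepping is my HIM-3, and surviving tissue is the event behind it. These knockouts can score about two points worse with more axons spared and normal activity, probably because the injured cord gets too little dopamine drive. I would pair better-preserved knockouts with worse-damaged controls, and credit the difference in scarring to genotype.

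So the plan needs changing. On days 7 and 14, I'll score both genotypes before and 15 minutes after intraperitoneal SKF-81297, a D1/D5 agonist, at 1 mg/kg. If only knockouts improve, briefly and without moving more, weak drive becomes the likely explanation. Since even drug-assisted scores don't measure tissue, I'll match severity by recorded impact and count axons separately.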